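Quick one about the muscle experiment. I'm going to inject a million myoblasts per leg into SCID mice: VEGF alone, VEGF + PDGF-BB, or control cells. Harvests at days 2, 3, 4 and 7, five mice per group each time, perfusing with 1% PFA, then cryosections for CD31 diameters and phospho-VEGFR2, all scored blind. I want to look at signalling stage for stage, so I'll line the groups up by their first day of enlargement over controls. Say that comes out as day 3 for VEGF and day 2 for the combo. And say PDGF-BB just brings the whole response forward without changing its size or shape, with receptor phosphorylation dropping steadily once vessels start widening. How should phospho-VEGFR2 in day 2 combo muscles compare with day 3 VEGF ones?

If PDGF-BB only shifts the curve, phospho-VEGFR2 depends on how long the vessels have been widening, so what matters is whether your two harvests fall equally far past onset. For VEGF alone, you have bracketed onset between days 2 and 3. For the combo, day 2 is your first look, so widening could have started earlier than you assume. Those muscles would then be further down the decline and would read lower, mimicking dampened signalling.

For that to put you a whole sampling interval out, though, the combo vessels would need to be measurably enlarged by about 24 hours. The injected cells have to settle and build up local factor, and the endothelium then has to respond, with proliferative enlargement generally taking a day or more. Some early dilation is possible, but you are scoring against control-cell injections, which share the injury response. With VEGF alone showing nothing at 48 hours, combo onset between days 1 and 2 is more plausible than onset within the first day.

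Daily sampling also leaves some slack within each interval. One group might be six hours past onset and the other eighteen, giving a difference proportional to how fast phosphorylation falls. That could go in either direction, and it would take both a sizeable mismatch and a steep decline to produce a large gap. Your day 3 to day 4 VEGF values will give you a rough measure of that slope.

Under your assumptions, I'd expect phospho-VEGFR2 in day 2 combo muscles to be about the same as in day 3 VEGF muscles, since both are probably within their first day of enlargement. The combo should look lower if you instead compare both on day 3. A day 1 combo and control harvest would confirm the alignment, and would be worth having before you attributed any modest difference to PDGF-BB.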